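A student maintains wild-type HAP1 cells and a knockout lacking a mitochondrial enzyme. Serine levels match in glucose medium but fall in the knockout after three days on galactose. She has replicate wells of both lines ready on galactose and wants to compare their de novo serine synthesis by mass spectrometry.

**What should she add, and for how long?** She should spike [U-¹³C₆]glucose into the existing medium and extract after 10–30 minutes. Glutamine labels 3-phosphoglycerate weakly, and galactose enters glycolysis slowly.

**Why need this not erase the phenotype?** Minutes of glucose are enough to label 3-phosphoglycerate, yet can leave a days-old block intact. A defect that reverses within minutes could still be missed.

**Which result would indicate a block?** Both lines would have substantial, similar M+3 fractions in 3-phosphoglycerate, while the knockout would have lower fractions in phosphoserine and serine.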